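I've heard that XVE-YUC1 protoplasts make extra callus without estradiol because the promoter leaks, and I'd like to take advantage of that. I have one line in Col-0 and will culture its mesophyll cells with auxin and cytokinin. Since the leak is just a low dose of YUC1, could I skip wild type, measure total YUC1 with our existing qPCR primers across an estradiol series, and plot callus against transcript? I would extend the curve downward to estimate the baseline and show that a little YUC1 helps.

Keep the wild type, because your curve cannot supply that baseline. The uninduced line does form callus more often than wild type, and a small auxin dose from leaky expression is the probable explanation. However, the insertion site or another difference between the lines could also be responsible, and that difference would be present at every point on your plot.

Even with a real leak, your lowest point would already include the gain. The advantage disappears at high induction, so extending the curve backward could suggest that less YUC1 is always better.

I would proceed as follows.

1. **Prepare both genotypes together.** Grow the donor plants side by side and plate their protoplasts at the same density.
2. **Treat them identically.** Include untreated wells, vehicle wells, and 0.1, 1 and 5 µM estradiol, with DMSO at 0.1% wherever you add anything. Use the same induction schedule for both.
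3. **Score callus on day 14.** Subtract the wild-type frequency from the line's for each treatment. This is the essential comparison. Expect a lead at zero and 0.1 µM, but none at 1 or 5 µM.
4. **Measure transcript with transgene-specific primers.** Sample parallel vehicle cultures of both genotypes, and include controls without reverse transcriptase. Native YUC1 expression rises during protoplast culture, so your total YUC1 assay could miss a small leak.
5. **Read the two measurements together.** Extra callus with transgene transcript fits a leak. Extra callus without it points to another line effect or a leak below detection. Transcript without extra callus means that the leak has no detectable effect on your baseline.
6. **Confirm an apparent leak in an independent line.** Repeat the vehicle comparison and transcript assay with a separate insertion before crediting the gain to a little YUC1.

Order the specific primers, start obtaining a second line, and sow Col-0 with your next batch.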